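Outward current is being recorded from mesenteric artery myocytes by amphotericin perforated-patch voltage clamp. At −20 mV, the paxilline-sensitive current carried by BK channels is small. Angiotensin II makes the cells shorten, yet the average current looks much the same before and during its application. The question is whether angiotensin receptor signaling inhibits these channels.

Mean BK current is I = N × i × Po, the product of channel number, unitary current and open probability. At fixed voltage, approximate Po as f(Ca) × g, where f increases with calcium and g is the fraction of activity spared by inhibition. Then:

I(after)/I(before) = g × f(Ca after)/f(Ca before).

Perforated patches leave calcium free to rise, so a fivefold calcium effect would completely hide g = 0.2. Isolating g requires equal calcium terms. Removing calcium would equalize them, but leaves almost no current and may disable calcium-dependent signaling enzymes such as cytosolic phospholipase A2.

Therefore, hold calcium high. Add 1 µM ionomycin to a bath containing 1.8 mM CaCl2, wait for a plateau, and add angiotensin II with ionomycin still present. Using paxilline-sensitive currents, calculate inhibition as 1 − I(agonist plus ionomycin)/I(ionomycin).

This extends limited evidence from cell-attached patches, so confirm by imaging that calcium rises no further, and measure rundown with vehicle. The result describes inhibition under imposed high calcium, without establishing its physiological size.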